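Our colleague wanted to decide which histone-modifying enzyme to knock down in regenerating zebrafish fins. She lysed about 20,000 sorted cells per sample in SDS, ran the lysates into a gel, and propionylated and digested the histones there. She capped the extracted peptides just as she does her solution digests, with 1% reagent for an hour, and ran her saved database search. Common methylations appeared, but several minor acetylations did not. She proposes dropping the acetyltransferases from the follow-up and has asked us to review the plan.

The missing peaks do not yet justify dropping those enzymes. Her phenyl isocyanate (PIC) conditions leave an appreciable share of gel-derived peptides uncapped, which can push a minor acetylated form below detection. If her search treats the cap as fixed, it also conceals the failure. She should search the existing files with +119.0371 Da as a variable N-terminal modification.

The main correction is to repeat the preparation with five times the reagent as well as a longer reaction, since time alone is not an established fix. She should extract with acetonitrile, leaving out formic acid, and prepare 10 µl of peptides in 100 mM triethylammonium bicarbonate at pH 8.5. Under a fume hood, she should add 3 µl of newly prepared 5% (v/v) PIC in acetonitrile and incubate at 37 °C for 90 minutes before acidifying, diluting and desalting.

These settings have limited validation, so she should confirm on spare fin material that the uncapped signal shrinks. She can then choose her knockdown target from the new profiles.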